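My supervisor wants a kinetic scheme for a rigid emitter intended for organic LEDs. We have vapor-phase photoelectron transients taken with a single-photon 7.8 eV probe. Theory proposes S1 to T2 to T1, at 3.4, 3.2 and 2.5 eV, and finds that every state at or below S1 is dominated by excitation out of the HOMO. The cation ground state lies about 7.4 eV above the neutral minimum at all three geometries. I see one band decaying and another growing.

Three states and two bands make me wonder whether T2 is escaping detection. That can happen when a triplet has its hole in a deep orbital. Ejecting the excited electron then leaves a highly excited cation, which the probe may lack the energy to produce.

Here, though, all the holes are in the HOMO, including those of both triplets. Each state should ionize to the cation ground state. For T2, I expect electrons at 7.8 − (7.4 − 3.2) = 3.6 eV. The same arithmetic gives 3.8 eV for S1 and 2.9 eV for T1. Those margins are generous, so the ordinary analysis applies and the present probe will do.

I will model the two bands as consecutive populations, fold in the instrument response, and see whether the fall and rise share a time constant. Since S1 and T2 should appear only 0.2 eV apart, I will look for changes in the first band's shape. If one constant suffices, I will report it as the overall T1 formation time, with T2 either short-lived or spectrally unresolved.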